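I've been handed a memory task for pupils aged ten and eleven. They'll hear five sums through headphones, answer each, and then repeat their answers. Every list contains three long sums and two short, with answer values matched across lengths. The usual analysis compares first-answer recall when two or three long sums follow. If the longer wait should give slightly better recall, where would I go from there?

Choosing the wait here also chooses the material. When two groups differ in a second property that feeds the score, that property's contribution gets booked to the first. Dopamine transporter scans show this: scaling to a template leaves small-headed people with an oversized target region, so a fixed count of its brightest voxels samples only the core. Binding reads high, and disease can be hidden.

Could a loss be hidden in my task too? If three long sums follow, the opening sum was short. If two follow, it was long. Logic alone doesn't say which is easier to remember, but children are known to recall multi-step answers less well, position for position, even though the wait starts only once the answer exists. That handicap sits entirely in my shorter delay, and matching answer values doesn't touch it. I could end up claiming that waiting helps.

No reanalysis of those first answers could separate the two effects. I'd cross short and long opening sums with both two and three later long sums, so that list totals vary. Comparing openers at equal delay gives the own-sum cost. Comparing delays within each kind of opener gives forgetting, and I'll report the two separately.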